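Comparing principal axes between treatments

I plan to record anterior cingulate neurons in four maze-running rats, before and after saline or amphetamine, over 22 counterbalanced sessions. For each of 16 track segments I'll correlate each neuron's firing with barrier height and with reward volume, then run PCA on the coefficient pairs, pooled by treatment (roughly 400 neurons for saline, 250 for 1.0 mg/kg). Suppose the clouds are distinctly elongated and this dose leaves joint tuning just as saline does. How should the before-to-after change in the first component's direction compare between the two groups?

A cingulate neuron experiences handling and injection, then rising drug levels over minutes, while the rat gradually tires and becomes sated. Its tuning could drift, but saline sessions share the handling and elapsed time, and amphetamine at this dose should remain active through a typical maze session. The drug may alter firing rate, but correlations are insensitive to simple gain changes, and joint tuning is stipulated to behave as under saline.

Unequal neuron counts could also affect the comparison. However, sample size changes the precision of a principal axis without systematically rotating it. With 250 neurons against 400, the angular error is about 1.26 times larger. For an illustrative eigenvalue ratio of four, the errors are roughly 2.4 and 1.9 degrees per axis, somewhat more if neurons within sessions covary. This would become serious only for nearly circular clouds, and these are distinctly elongated.

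The before-to-after change in direction should therefore be about the same in both groups, and near zero if saline leaves tuning stable. Differences of a few degrees are expected from sampling, with slightly wider uncertainty for amphetamine. Angles should be compared modulo 180 degrees, because a component's sign is arbitrary.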